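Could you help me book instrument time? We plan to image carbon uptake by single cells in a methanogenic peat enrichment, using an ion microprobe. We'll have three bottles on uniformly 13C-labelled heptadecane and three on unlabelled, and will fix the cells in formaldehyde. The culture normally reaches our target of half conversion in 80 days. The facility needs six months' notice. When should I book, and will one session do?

Your booking depends on a harvest date that you've learned from one feed and would be using for two. Whatever develops more slowly than its timetable allows gets undercounted. Electrophysiologists meet this when they suppress a channel-associated protein in cultured neurons: recording too soon can hide the effect, probably because the cells haven't matured.

For you, early fixation could leave capable cells weakly labelled, so that you'd underestimate how many use the alkane. Fully labelled hexadecane can put methanogenic cultures many weeks behind their controls, far beyond what ordinary isotope effects suggest. No one knows why. I can only suspect the same of heptadecane, so compare methane curves from your two treatments.

One session should do, since you can store fixed cells, but book it after day 160. Follow methane above substrate-free controls, and fix each treatment as it reaches half conversion. If you can't monitor, sacrifice controls around days 72, 80 and 92, and labelled bottles around days 84, 112 and 136. Those dates are educated guesses, and cost you same-day replicates. Measure conversion in every bottle, and spend your instrument time on the best-matched pairs.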